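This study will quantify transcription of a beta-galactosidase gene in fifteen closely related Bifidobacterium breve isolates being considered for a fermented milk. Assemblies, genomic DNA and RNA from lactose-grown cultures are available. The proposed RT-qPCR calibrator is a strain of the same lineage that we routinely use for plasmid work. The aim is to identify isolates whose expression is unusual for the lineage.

Bacteria with nearly identical core genomes can carry different restriction-modification systems and therefore methylate the same promoter differently. Because these systems also block transformation, a convenient calibrator may itself be unusual. Streptococcal strain BM110 is such a case, expressing nanR weakly because it lacks SagCOH1II, which about nine tenths of its CC17 relatives possess.

We will therefore first compare intact restriction-modification genes between calibrator and isolates. Activity will be confirmed by resistance to an enzyme that the methylation blocks, and the target's upstream region will be searched for the motif. Expected carriers will number 15 × p, where p is lineage prevalence. Matching active systems will rule out this bias.

No effect or direction is assumed for our gene. Dilutions will follow pilot cDNA series from a carrier and a noncarrier, allowing log2(F) cycles for an F-fold difference at full efficiency. Both will accompany every run.

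Normalized expression will be compared by carriage, with isolates as replicates, before any isolate is called unusual. Noncarriers departing from a noncarrying calibrator will prompt a search for other causes.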